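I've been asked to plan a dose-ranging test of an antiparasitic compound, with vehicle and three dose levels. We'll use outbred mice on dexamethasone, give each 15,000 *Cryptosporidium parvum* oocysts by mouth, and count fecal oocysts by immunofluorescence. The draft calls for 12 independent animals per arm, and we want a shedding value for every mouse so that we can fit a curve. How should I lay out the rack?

My first instinct is one mouse per cage, so that every pellet has a known owner. But these mice shed less often when kept alone, and their counts are several-fold to tens of times lower. The vehicle arm could sit so near the detection limit that I'd have no curve to fit.

I'll keep them in fours throughout and randomize whole cages to doses. Ten minutes or so in a 1-L plastic beaker lets me collect each animal's own pellets. Cagemates vary widely, so I'll sample everyone repeatedly, average each mouse's counts, and fit the curve with a random cage effect.

Cagemates aren't independent, which means multiplying the draft's 12 by 1 + (m − 1)ρ, where m is mice per cage and ρ is the within-cage correlation. If ρ were 0.2, I'd need 12 × 1.6 = 19.2 mice, or five cages per arm. I'll recalculate both the 12 and ρ from group-housed controls, then order in whole cages of four.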